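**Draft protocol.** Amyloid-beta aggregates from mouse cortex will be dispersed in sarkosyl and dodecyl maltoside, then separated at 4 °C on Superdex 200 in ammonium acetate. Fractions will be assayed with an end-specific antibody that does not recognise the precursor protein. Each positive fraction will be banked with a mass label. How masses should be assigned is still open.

**Comments.** Precursor cross-reaction, the obvious worry, is excluded by the antibody. However, sample and eluent differ in detergent content. Sticky particles that outpace their detergent can be held on resin until it overtakes them, so large amyloid assemblies might be banked as small oligomers.

This needs testing for amyloid-beta. Rodent prions can elute near BSA, apparently for this reason, though findings vary between labs. Protease-resistant late-disease particles are mostly hundreds of kilodaltons or larger, while early or in vitro amplified ones can be small. Micelles can also swamp light scattering, so labels need column-independent evidence.

1. Collect from before the void to well beyond the micelles, labelling by volume only.
2. Repeat with both detergents in the eluent. Movement toward the void suggests adsorption.
3. Run the load and positive fractions on velocity gradients with monomer and standards, including a gradient containing detergent.
4. Where the methods conflict, label with the sedimentation bound.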